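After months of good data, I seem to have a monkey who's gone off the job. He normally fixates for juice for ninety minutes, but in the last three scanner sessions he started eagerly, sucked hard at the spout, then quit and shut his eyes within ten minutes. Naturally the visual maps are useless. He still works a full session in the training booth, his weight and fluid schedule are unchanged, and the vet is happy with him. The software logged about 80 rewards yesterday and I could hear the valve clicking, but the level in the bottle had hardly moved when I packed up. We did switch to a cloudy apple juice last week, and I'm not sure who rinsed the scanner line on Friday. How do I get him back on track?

Your scanner juice line is almost certainly blocked, probably by pulp or dried residue. A valve can click without passing anything, and the full bottle, hard sucking and normal booth work all suggest that he quit because he wasn't being paid.

1. Before he comes in again, trigger 80 rewards into a measuring cylinder at the spout's usual height and compare with the expected volume.
2. If it's short, disconnect sections from the spout backward to find where flow stops. Look for kinks, air locks and a blocked bottle vent as you go.
3. Flush with warm water, clean the valve and spout, and replace any tubing with residue. If flow is still poor at the valve, replace that too. Then prime the line and recalibrate.
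4. Go back to the previous juice or a clear one. Have a named person rinse after every session, and measure a few test rewards before each.
5. On his return, give a few free rewards, then start with short fixations and generous drops. Restore the normal requirements as he settles, and finish while he's still willing.

I'd expect him back within a session or two. If he hesitates despite good flow, run an easy session in the bore without scanning. Also correct his fluid records for those three days, since the logged rewards overstate his intake, and tell the vet about any shortfall.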